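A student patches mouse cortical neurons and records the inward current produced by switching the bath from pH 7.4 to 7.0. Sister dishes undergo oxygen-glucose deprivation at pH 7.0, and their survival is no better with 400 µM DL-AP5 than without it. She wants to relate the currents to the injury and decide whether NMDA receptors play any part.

Acid activates ASIC1a channels according to I/Imax = 1/[1 + 10^(n(pH − pH50))], where pH50 gives half-activation. Take an illustrative n = 3. If glutamate moves pH50 from 6.72 to 6.82, activation at pH 7.0 rises from 0.13 to 0.22.

L-AP5 also potentiates ASIC1a, so substitute 50 µM pure D-AP5. Because even clean blockers can increase glutamate during deprivation, survival reflects protection minus any added ASIC injury. Remove that second term by comparing vehicle and D-AP5 with and without ASIC1a knockout. Evidence remains limited, but protection only in knockouts suggests masked NMDA involvement.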